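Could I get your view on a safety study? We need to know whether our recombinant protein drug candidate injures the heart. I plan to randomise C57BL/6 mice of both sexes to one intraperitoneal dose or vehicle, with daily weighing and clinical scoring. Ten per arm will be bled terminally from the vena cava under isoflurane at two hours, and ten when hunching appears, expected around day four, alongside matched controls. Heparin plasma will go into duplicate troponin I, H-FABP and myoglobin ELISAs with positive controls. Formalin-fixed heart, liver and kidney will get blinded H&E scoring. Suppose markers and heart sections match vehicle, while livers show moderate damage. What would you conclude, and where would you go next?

Let's draw a timeline, with dosing at zero, one bleed at two hours and the next at roughly ninety-six, and ask when a damaged heart would show itself.

A protein given intraperitoneally must be absorbed, reach the heart and injure cells before anything leaks out, so two hours could easily be too early. Once released, H-FABP and myoglobin clear within hours, and troponin I in mice can return to baseline within roughly one to three days of a brief insult, although results differ between labs on whether it is falling or still clearly raised by forty-eight hours. Injury peaking on the first day could therefore leave both bleeds normal. Hunching does not fix the timing, because it signals general illness and here might reflect the liver damage. Having three markers helps little when all three can miss the same interval.

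Does histology cover that gap? It partly does, since extensive necrosis should still leave dead fibres and inflammatory cells on day four. However, a few H&E sections can miss scattered cell death or reversible membrane injury, and established scarring would come later. Neither sections nor plasma markers tell us about rhythm or contractility.

Other worries carry less weight. Vena cava sampling avoids the troponin artefact of cardiac puncture, isoflurane exposure is shared with matched controls, and the positive controls argue against failed ELISAs. Failed dosing is also unlikely given the liver damage, which is a safety finding in its own right if absent from vehicle animals.

We can conclude that the candidate probably injures the liver, and that no cardiac injury was detected at the two times sampled. I am fairly confident that extensive cardiac necrosis is absent, but a transient injury remains a real risk. Before calling the heart spared, I would make one addition: treated and vehicle groups at roughly eight, twenty-four and forty-eight hours, using the same dose, markers and histology.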